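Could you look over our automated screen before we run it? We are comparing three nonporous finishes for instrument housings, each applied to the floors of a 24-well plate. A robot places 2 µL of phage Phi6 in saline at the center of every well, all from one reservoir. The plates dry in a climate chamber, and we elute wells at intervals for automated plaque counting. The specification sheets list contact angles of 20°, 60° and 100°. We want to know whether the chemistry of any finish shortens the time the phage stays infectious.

Change the dispensing program first. Your robot delivers equal doses, but the drops will cover very different areas. Deposits with more infectious units per wetted area stay detectable longer, so the most repellent finish could seem protective simply because it gathers the phage into a small spot.

1. Photograph drops of your saline beside a scale on each cleaned finish. Expect footprints near 12, 5 and 2.5 mm², in order of increasing angle.

2. Calculate density as concentration × volume / wetted area, ignoring the dry part of the well. Your present design has a nearly fivefold spread.

3. Pick one density several logs above detection. Ideally, have the robot spread the same dose and volume over equal marked areas, and check that the liquid neither pulls back nor escapes.

4. If it will not stay put, use three reservoirs, with concentration = target density × footprint / drop volume. For 10⁴ plaque-forming units/mm², you need 6 × 10⁴, 2.5 × 10⁴ and 1.25 × 10⁴ units/µL. Report the unequal doses and drying times.

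5. Add wells at one tenth of that density on every finish.

6. Hold temperature and humidity constant, and sample from deposition until plaques are undetectable. Fit log titer against log time, omitting time zero and allowing curvature. Report when each curve crosses a common detection limit, with confidence intervals.

7. Plot log survival time against log density. One shared curve suggests that density explains the ranking, while gaps at matched density suggest another effect of the finish.

Support for this approach comes from purified virus in saline on plain and coated glass, and density has not been fully separated from drying speed. Check it on one finish by doubling both dose and wetted area, which should leave survival about the same.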